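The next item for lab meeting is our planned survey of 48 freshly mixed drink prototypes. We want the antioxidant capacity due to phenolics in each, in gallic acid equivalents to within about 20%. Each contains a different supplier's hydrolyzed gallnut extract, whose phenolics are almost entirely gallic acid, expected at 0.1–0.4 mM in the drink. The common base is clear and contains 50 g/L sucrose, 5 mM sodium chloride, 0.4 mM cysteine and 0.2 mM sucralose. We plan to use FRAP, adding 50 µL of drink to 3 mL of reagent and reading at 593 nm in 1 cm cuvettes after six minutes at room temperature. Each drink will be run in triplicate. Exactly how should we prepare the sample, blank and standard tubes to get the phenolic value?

Our natural starting point would be gallic acid standards in water, with a base blank subtracted from each drink. That works only if the base and gallic acid give additive signals, so let's go through the ingredients.

Sucrose is nonreducing, and sucralose and this little salt should be inert. The base is clear, and dilution into buffered reagent takes care of pH. Supplier differences should matter little, since the phenolics are almost all gallic acid.

Cysteine is harder to dismiss. Alone, it reduces the acidic reagent slowly, so its six-minute blank could look reassuringly small. But oxidized gallic acid forms quinones, which thiols can reduce or add to, regenerating phenols that reduce more iron. With cysteine at least equimolar to gallic acid, we risk extra signal that appears only when both are present. A base blank would miss it, and our triplicates would agree despite a bias that might exceed 20%.

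We needn't measure that interaction or remove the cysteine, though. Every drink has the same base and essentially the same phenolic, so standards made in that base should reproduce it.

So we'll prepare gallic acid at 0, 0.05, 0.1, 0.2, 0.3, 0.4 and 0.5 mM in complete base, keeping every ingredient at its drink concentration, including 0.4 mM cysteine. Standard tubes get 50 µL of standard, sample tubes get 50 µL of undiluted drink, and blank tubes get 50 µL of extract-free base. Each receives 3 mL of the same FRAP reagent, in triplicate, and is read at 593 nm exactly six minutes after mixing. We'll subtract the blank from samples and standards alike, then interpolate without forcing a straight line.

Because cysteine oxidizes in air, we should mix the standards alongside the drinks from the same fresh base. Any drink above the range should be diluted with that base too. We can then be fairly confident of phenolic values within 20%.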